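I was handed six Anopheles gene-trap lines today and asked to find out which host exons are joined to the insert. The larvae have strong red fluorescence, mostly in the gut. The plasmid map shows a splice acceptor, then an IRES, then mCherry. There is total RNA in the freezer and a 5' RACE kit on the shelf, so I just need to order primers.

I would like to spare reverse transcriptase the folded IRES, but do I know that region is in the message? Splicing to a cryptic acceptor beside mCherry could delete it, along with any upstream primer sites, and still give red larvae. I can only count on mCherry itself. I'll put antisense primers 200–300 bases past its start codon for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. I'll sequence even the surprisingly short bands, then read backward from mCherry to see where cassette gives way to mosquito.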